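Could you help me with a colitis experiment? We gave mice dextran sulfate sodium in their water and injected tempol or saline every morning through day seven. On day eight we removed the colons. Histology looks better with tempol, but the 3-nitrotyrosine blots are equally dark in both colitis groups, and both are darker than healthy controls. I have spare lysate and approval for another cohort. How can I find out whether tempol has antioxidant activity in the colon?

Most people would first probe the spare lysate for another oxidation marker. However, carbonyls and 4-hydroxynonenal adducts are not dependable substitutes, and that lysate still comes from a day after dosing. In imiquimod-treated skin, tempol's effect on 3-nitrotyrosine appears within 30 minutes and is gone by 24 hours, although the disease eases. Your blot may reflect the same rebound.

Spend the new cohort on timing. Evidence is modest even for skin, so colon needs its own pilot.

1. Collect tempol and saline groups 30 minutes after injection, at about six hours, and when the next dose would be due. Keep healthy controls.
2. Match colitis duration within each comparison, score symptoms before injecting, and offset the injections so that every dissection happens on time.
3. Snap-freeze the same colon segment immediately. Lyse it in 2% SDS with protease inhibitors and blot about 50 µg.
4. Normalize entire lanes to a loading control, reconfirm the disease increase, and compare treatments within each time.

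An early decrease that later vanishes would show transient activity in the colon.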